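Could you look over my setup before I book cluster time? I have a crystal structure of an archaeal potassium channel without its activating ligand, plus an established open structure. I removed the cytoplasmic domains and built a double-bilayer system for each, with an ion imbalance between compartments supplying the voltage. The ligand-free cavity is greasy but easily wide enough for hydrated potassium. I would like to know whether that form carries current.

The usual first move is to pin the backbone to compensate for the missing domains. However you supply the voltage, that favors conduction. A greasy cavity may expel water only after its helices draw together and turn hydrophobic side chains inward, so a pinned closed pore can pass an open-sized current. Treat both structures as follows.

1. Minimize, then let the cavities fill for about 50 ns with backbone restraints of 1000 kJ/mol/nm².
2. Remove every protein position restraint. This is the decisive step. Run at least 200 ns with no charge imbalance, continuing until cavity water counts and helix distances level off.
3. Keep the protein free, and set the imbalance to give about 300 mV in 1 M KCl. Collect five to ten replicas of roughly 1 µs.
4. Multiply each pore's net crossings by the elementary charge and divide by time. Your bilayers feel opposite voltages, so compare matching polarities.

Call the relaxed pore non-conducting if water and current both drop well below the open control. Any compaction should be modest, reproducible and absent from that control, with the tetramer intact.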